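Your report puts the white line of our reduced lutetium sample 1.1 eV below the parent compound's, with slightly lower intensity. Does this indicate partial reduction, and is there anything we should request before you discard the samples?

Possibly, but a 1.1 eV drop with a slightly weaker white line could also come from a fully reduced sample, depending on the ligands. Lutetium(III) already has a filled 4f shell, so the added electron enters a 5d/6s orbital. That gives a small shift, roughly 2 eV in tris-cyclopentadienyl complexes, and can weaken the white line, which probes empty 5d states. The 7 to 8 eV shift familiar from ytterbium doesn't apply.

The result supports reduction, but cannot give a percentage without a pure Lu(II) standard with similar ligands. Please ask us to hold the samples cold and sealed, and request the following:

- Ask for the individual scans and calibration records. Alignment within about 0.2 eV would show the shift is real, while movement toward the parent over successive scans would suggest damage and call for colder, shorter scans on fresh spots.
- If yours is a tris-cyclopentadienyl complex, ask for identically smoothed second derivatives. Check that the parent shows a shoulder, seen as an extra minimum 2 to 3 eV below its peak. A weakened minimum in your sample suggests some Lu(III), while none at comparable noise suggests mostly Lu(II), though the detection limit is unknown.
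- Have one portion rescanned, exposed to air in a controlled way and measured again alongside the parent. This is the most useful extra measurement, since a return to higher energy and intensity supports reduction. The match may be imperfect because air also changes the ligands.
- Have the unexposed remainder returned cold under inert gas.

To establish how much is reduced, run quantitative EPR on that material or a retained portion of the batch. Mononuclear Lu(II) gives an eight-line lutetium-175 pattern, although very large coupling can distort it, so sweep a wide field range. Magnetic susceptibility is a good fallback, since Lu(III) is diamagnetic, though ligand radicals and leftover reductant can also contribute.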